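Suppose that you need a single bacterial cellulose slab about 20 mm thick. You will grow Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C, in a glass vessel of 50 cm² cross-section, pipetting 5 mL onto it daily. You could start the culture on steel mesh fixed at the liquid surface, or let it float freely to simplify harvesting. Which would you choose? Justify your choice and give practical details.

Model answer. The choice turns on what happens to a floating, growing layer when liquid arrives from above. A layer built at an interface stays continuous only while new material is laid down against old. If the old material sinks out of reach, building resumes separately.

Here the interface is between air and medium, and each feed adds 1 mm of depth. That sounds slight, but it is enough to submerge a pellicle that is gaining weight. A replacement then grows over it, roughly every two or three days. The freely floating culture would be easy to harvest, but would come apart in sheets.

I would therefore anchor the first pellicle in mesh, fixed rigidly and level, with the initial meniscus at the mesh. The aperture should be near 1 mm, a value known from practice. Cellulose must enter the openings to hold, so 0.2 mm gives no attachment, whereas 2 mm grips hard enough to waste more material on peeling. I would begin the 5 mL feeds once the pellicle has formed, and keep the mesh in position as the slab thickens upward.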